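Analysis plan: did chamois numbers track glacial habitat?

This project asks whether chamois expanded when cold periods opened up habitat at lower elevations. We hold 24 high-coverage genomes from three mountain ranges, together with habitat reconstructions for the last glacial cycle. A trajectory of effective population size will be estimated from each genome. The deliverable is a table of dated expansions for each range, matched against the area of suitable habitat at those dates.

Peaks will be screened before any are matched to habitat, since PSMC can inflate one recent interval into an apparent boom. Routinely subdividing the first interval is no safeguard, because it cures some genomes while giving others a new spike.

1. Fit all 24 genomes with `-p` set to `"4+25*2+4+6"`, then `"2+2+25*2+4+6"`, then `"1+1+1+1+25*2+4+6"`, leaving other options fixed.
2. Assign each chamois the pattern with the least extreme isolated spikes, keeping the undivided one when all are clean. Bootstrap with that pattern.
3. Enter an expansion in the table only if it covers several intervals and survives the comparison. A spike missing from any fit is probably artificial, while one present in all three leaves that period unresolved.
4. Confirm differences between ranges under a common pattern.

Dates scale with generation time divided by the per-generation mutation rate, so habitat matching will be repeated across plausible values. We will exclude roughly the last thousand generations. Because a smoother trajectory is not necessarily true, younger expansions will also be checked with SMC++.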